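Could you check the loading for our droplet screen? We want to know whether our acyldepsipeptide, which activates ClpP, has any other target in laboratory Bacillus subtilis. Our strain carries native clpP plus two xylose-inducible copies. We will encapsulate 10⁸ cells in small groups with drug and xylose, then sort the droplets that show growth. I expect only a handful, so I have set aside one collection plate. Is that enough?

Plan for the parent's resistance frequency: at 10⁻⁶, expect about 100 positive droplets. ClpP is an oligomer, so an ordinary assembly-defective missense subunit from one copy can trap normal subunits in inactive complexes.

First, immunoblot both strains with and without xylose, each with and without drug. The drug can induce native clpP until it swamps your additions, so native mutations should give high resistance and added-copy mutations intermediate resistance. Sequence each copy before claiming another target. The evidence is narrow, so pilot both strains, and redesign if their frequencies match.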